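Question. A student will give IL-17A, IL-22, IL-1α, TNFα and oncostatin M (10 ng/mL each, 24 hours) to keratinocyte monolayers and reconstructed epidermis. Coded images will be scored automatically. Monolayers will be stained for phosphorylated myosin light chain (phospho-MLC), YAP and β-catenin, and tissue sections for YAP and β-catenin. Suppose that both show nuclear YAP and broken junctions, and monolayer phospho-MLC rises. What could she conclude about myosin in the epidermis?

Model answer. Observer bias would be a common objection, but coding and automatic scoring deal with it.

The weak point is that agreement on two readouts is being used to fill in a third. Changes that travel together in one setting can separate in another, particularly when the unmeasured signal resides in different structures.

Here the missing readout is tissue phospho-MLC. Monolayer myosin pulls against matrix adhesions, whereas suprabasal cells depend on junctions. Damaging junctions might therefore remove sites of myosin activity in tissue, although this mechanism is unproven. She would be tempted to infer that excess contraction tears the epidermis apart and drives YAP into nuclei, when the myosin signal probably moves the other way.

She can conclude only that junction disruption and YAP entry occur in both models. Neither implies increased myosin phosphorylation. This mixture raises phospho-MLC in monolayers, including those on soft gels, while lowering it in stratified epidermis within 24 hours.

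She should stain further sections for phospho-Ser19 and phospho-Thr18/Ser19 MLC, measure background-subtracted intensity across the epidermis and by layer, and divide by the values for untreated tissue. She should expect both to fall, with fragmented borders in the spinous and granular layers. YAP should be reported separately as a nuclear/cytoplasmic ratio, and the myosin result described as phosphorylation, since staining does not measure force.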